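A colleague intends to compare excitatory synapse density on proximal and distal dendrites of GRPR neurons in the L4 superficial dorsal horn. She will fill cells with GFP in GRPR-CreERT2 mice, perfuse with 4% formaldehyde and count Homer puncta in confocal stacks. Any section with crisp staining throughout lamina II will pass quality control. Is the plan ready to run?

The marker should change first. Many excitatory synapses on GRPR cells have very weak Homer staining even where the surrounding neuropil looks excellent. Her sections could all pass inspection while synapses go uncounted in both compartments.

She should use Cre-dependent PSD95-tagRFP, which marks most spines and shows sites that Homer scarcely reveals. Each 300 nl intraspinal injection should contain 4.95 × 10⁹ gene copies of AAV9.flex.PSD95-tagRFP and 2.58 × 10⁸ of AAV8.flex.GFP. One or two 3 mg intraperitoneal tamoxifen doses follow after four to five days, with fixation two weeks later.

Only dendrites carrying both labels qualify. She should mark red puncta in spines and shafts without viewing the presynaptic channel, then verify that they face glutamatergic boutons. The tag's counts have not been benchmarked against Homer's, and added PSD95 may affect synapses, so she also needs fill-only mice for a spine density comparison. With those changes, she should go ahead and calculate proximal and distal densities from tagRFP.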